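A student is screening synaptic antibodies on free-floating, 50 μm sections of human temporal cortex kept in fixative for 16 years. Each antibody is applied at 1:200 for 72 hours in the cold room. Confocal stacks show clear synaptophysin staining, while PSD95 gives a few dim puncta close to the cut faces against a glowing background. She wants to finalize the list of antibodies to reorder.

**Should she cross PSD95 off the list?**

She should first replenish it. Dim surface staining resembles epitope loss, but may reflect antibody depletion or slow diffusion. One or two extra incubations often rescue it without retrieval or clearing.

**How should she repeat the stain?**

She should reduce the masking glow with 18–24 hours of ultraviolet light on unstained sections in phosphate-buffered saline. Next come 30 minutes in 0.3% Triton X-100 and two hours with 2% horse serum added. The essential change is two consecutive 72-hour incubations, each in freshly made 1:200 primary, shaking at 4 °C. Washing and two hours of room-temperature secondary follow. At 100 μm, she would use three primary and two secondary incubations.

**How will she know whether it worked?**

Because support is largely qualitative, she should image neighboring sections identically after one, two and three rounds, alongside no-primary controls. Success means crisp puncta and level background-subtracted signal at every depth. Failure after three justifies ordering another PSD95 antibody.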